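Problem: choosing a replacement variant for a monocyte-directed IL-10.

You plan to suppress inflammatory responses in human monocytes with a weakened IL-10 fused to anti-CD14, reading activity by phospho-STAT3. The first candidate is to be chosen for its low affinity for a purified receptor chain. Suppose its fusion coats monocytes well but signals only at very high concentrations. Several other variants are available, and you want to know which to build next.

Try first the variants that bind intact cells poorly but can still signal. Find them by flow cytometry against wild-type IL-10 on cells with the full receptor, leaving off anti-CD14 so that it cannot hide the differences. Then titrate each targeted fusion, including your original, next to a matched irrelevant-antibody fusion on responsive monocytes, up to concentrations that activate STAT3. A clear potency advantage shows rescue, and matching curves show none on those cells.

Purified-chain affinity can point the wrong way. With IL-12 on PD-1-positive reporters, anti-PD-1 strongly rescues a p40 mutant that binds cells poorly. It does essentially nothing for a p35 mutant that binds isolated IL-12Rβ2 weakly but cells well.

Why the difference? Most likely the antibody restores attachment, which the p35 mutant already has, although that mutant's signaling may simply be too damaged. You needn't settle this, because the paired titration reveals rescue under either explanation.

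Cell binding isn't an established predictor for IL-10 or CD14, so leave strong binders on the list, lower down. Keep whichever variant clearly outperforms its own untargeted control.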